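## Standard plates understate fruiting in hmbB mutants

When selfed on taped or ordinary unsealed plates, *Aspergillus nidulans* hmbB deletion strains form only barren or small, spore-poor cleistothecia. On deep, unsealed agar, a few reach normal size. Standard plates can therefore understate attainable diameter about twofold and spores per cleistothecium tenfold or more, depending on age. Wild type fruits with or without tape, so a healthy control will not warn you.

## Self on deep, unsealed agar

1. Pour 40–45 mL of complete medium per 9 cm dish for the mutant and a veA-matched parent. Inoculate so that colonies have free edges.
2. Incubate at 37 °C in darkness, with lids on but unsealed throughout.
3. Search the colony perimeter, where the normal-sized mutant cleistothecia form. Score them separately from the miniature ones.
4. For live progeny, try harvesting at two to four weeks, although the best time is not established. In the veA+ mutant, spore numbers rise with age while viability falls. Expect roughly ten or fewer live spores per cleistothecium in this window, and none by six weeks.
5. Measure viability, because normal size does not mean normal fertility. Plate thousands of counted mutant ascospores, pooling cleistothecia if needed. Report agar volume, closure, age and sampling position.

The mutant may need intermediate oxygen restriction, but that explanation is not established. Deep agar could instead supply more water and nutrients, while the unsealed lid allows gas exchange. The recipe holds either way.

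## Which strains benefit

The effect occurs in both veA+ and veA1 hmbB deletion strains. It is not established for other media, dishes, species or outcrosses.

Taping remains suitable for wild type and for veA+ hmbC deletion strains, which form normal-sized cleistothecia on taped plates. Strains lacking hmbA need sealing for normally distributed cleistothecia, although these stay nearly barren.

## Choosing plates for another mutant

Self the mutant and its veA-matched parent on triplicate ordinary taped, ordinary unsealed and deep unsealed plates. At two and four weeks, score cleistothecium size, spore count and viability at the perimeter and centre. This shows which setup works, but not why. If either unsealed setup consistently does best, adopt it. If taping does as well, keep it. If only the mutant fails everywhere, report a defect under these conditions. If the parent fails, troubleshoot the culture.

Run this comparison before calling an uncharacterized mutant sterile. For hmbB deletion strains, go straight to deep, unsealed plates.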